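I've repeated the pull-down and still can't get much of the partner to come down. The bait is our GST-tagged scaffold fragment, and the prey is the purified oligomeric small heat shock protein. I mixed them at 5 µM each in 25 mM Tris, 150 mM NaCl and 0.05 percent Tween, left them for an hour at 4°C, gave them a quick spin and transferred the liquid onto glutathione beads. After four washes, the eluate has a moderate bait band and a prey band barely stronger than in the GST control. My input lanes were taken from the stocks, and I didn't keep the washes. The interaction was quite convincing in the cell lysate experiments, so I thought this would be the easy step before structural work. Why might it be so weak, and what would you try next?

My best bet is that the complex formed and you lost it in the quick spin. GST makes your bait a dimer and the heat shock protein has many subunits, so at 5 µM each they can crosslink into a network that pellets, sometimes invisibly. The beads then see only leftovers. In lysate, lower concentrations and competing partners would limit this, and inputs taken from the stocks would hide the loss.

To check, repeat the incubation with 50 µl each of the mixture, each protein alone, and GST plus prey. Take a total sample, spin for ten minutes at 15,000 g, and run equivalent amounts of total, supernatant and pellet. Carry the supernatants through the pull-down, keeping the unbound fraction, washes and boiled beads.

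If both proteins pellet only when together, load the bait onto beads first at low density, wash, and then add 0.5 to 2 µM prey. Immobilised bait can't readily build a network. Some multivalent complexes precipitate only in the cold, so also see whether a spare pellet redissolves in room-temperature buffer, and work at that temperature if it does. For structural work, cleave off the GST and check that the fragment is monomeric. If that mixture still precipitates, try the dimeric alpha-crystallin domain, provided it retains binding.

If the prey stays soluble and appears in the early washes, the interaction probably dissociates quickly. Use 10 to 20 µM prey and two brief washes, or measure depletion from the supernatant without washing.

If it simply stays unbound, the prey may need activating. Small heat shock proteins exchange subunits slowly at 4°C and often prefer partly unfolded clients, so try 30 minutes at 37°C, then 42°C, with a heated bait-only control. For HSPB1 or alphaB-crystallin, a phosphomimetic is also worth trying. Should none of that work, add back a little lysate, since rescue would suggest a missing modification or bridging partner.

Before scaling up, make sure the bait alone gives a clean gel filtration peak, because a chaperone may be recognising a misfolded fragment rather than a specific site.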